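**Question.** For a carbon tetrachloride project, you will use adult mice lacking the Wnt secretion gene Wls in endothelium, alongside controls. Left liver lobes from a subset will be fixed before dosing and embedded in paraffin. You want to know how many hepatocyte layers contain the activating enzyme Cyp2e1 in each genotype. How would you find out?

**Model answer.** The target is an early component of a longer process, and detecting such components can overstate the final function. A designed protein, for instance, may fold stably yet fail to bind. Here, Cyp2e1-positive mutants can show no detectable injury after one dose, so a repair study would need deletion after dosing and proof of comparable damage.

That error, however, requires a conclusion about injury. This question concerns the enzyme's distribution before dosing, which is the same whether or not the cells would later die.

Use ordinary Cyp2e1 immunostaining. Process both genotypes together, count positive layers outward from several central veins while blinded, and compare the means per mouse.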